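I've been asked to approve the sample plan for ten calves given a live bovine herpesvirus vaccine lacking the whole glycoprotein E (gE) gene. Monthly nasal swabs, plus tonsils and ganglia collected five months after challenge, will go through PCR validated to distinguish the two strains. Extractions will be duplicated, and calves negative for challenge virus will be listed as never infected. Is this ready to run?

Most people would worry about mistaking vaccine for challenge virus, but the validated PCR covers that. What bothers me is that a brief event is being judged from samples taken long afterwards. Whenever something can be cleared between observations, its absence at the end says little about the beginning.

I remember this from beads soaked in the growth factor Fgf8. In embryonic tissue stripped of heparan sulphate, they make a strong gradient that nearly vanishes within hours, possibly because the protein escapes or decays faster. A late image understates its spread.

My fading signal would be a small infection, suppressed between swabs. Latent DNA might give it away, but could be too scarce to detect. I would then credit the vaccine with preventing something it had merely controlled.

With nef-deleted SIV vaccines, PCR-negative macaques can carry Nef-specific T cells or Nef staining, probably from controlled infection. Whether gE would serve likewise is only a suspicion, so I need vaccine-only and known infected calves to see whether the assays distinguish them.

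I'll amend the plan to keep viable draining lymph node cells for stimulation with gE peptides, subtracting medium-only background, and fixed tonsil for blind gE staining. Calves with only these traces, reproducibly, will be reported as probable controlled infections, apart from both the overtly infected and the wholly negative.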